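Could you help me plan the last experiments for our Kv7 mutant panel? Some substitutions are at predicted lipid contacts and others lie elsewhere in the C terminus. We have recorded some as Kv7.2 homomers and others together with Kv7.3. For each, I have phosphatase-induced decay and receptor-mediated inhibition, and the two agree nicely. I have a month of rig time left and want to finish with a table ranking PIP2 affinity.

Spend most of that month measuring basal currents and raising PIP2. Both existing assays remove the lipid, and a mutant can resist both despite an increased requirement, so your agreed order could contain reversals.

1. Transfect every construct with and without the lipid kinase PIP5K, holding channel DNA and subunit ratios steady. Collect unnormalized current densities at +40 mV.
2. Rank by fold enhancement, meaning the kinase group's mean divided by the basal mean. Greater enhancement suggests weaker apparent affinity. Declare ties wherever bootstrapping cannot resolve a difference.
3. Rank homomers and heteromers separately against their own wild types, since normal Kv7.2 alone already rises roughly threefold.
4. Measure surface expression and include a pore mutant as a control. A low current restored to wild-type size supports a greater need for PIP2. Set incompletely restored mutants aside.
5. Give decay and recovery half-times their own columns, and never let slow decay overrule a strong rescue.

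Your contact-site mutants may well behave conventionally, as support for the discordant pattern is slim. Save a few days for diC8-PIP2 titrations of key constructs in excised patches, and label the affinities "apparent," because gating contributes.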